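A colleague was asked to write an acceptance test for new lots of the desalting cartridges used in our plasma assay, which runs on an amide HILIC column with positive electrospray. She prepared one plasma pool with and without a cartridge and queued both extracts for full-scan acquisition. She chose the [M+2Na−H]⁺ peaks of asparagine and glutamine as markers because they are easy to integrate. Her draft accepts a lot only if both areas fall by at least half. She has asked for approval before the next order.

The paired extracts are sound, but this criterion could reject good cartridges. It assumes that adduct area tracks sodium content, whereas area roughly equals a constant times recovery, ionization efficiency and adduct fraction. Sodium strongly suppresses ionization. Removing over nine tenths of it can enlarge the adducts of polar amino acids eluting after the sodium band, probably because suppression was limiting them more than sodium supply.

I would revise the test as follows:

1. Judge sodium removal from its formate cluster at m/z 226.95.
2. Locate both markers relative to that band. If they follow it, allow their adducts to increase. Expect decreases only for early, less polar amino acids such as leucine.
3. Compare absolute protonated and adduct areas separately against the precipitated-only extract.
4. Infuse labelled markers after the column while injecting each extract and solvent. Calculate 100 × (extract signal / blank signal) − 100 at their retention times, where negative values indicate suppression.

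Support for this pattern is thin, so she should set numerical limits from our own runs with a trusted lot.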